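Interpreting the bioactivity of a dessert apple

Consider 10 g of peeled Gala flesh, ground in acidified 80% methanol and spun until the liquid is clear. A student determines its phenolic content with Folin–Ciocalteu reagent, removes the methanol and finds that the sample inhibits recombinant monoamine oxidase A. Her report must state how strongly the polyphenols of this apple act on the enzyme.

Most beginners would express the crude IC50 in gallic acid equivalents, trusting methanol to have precipitated all protein. Yet clear apple extracts can retain plenty of thaumatin-like protein, a fraction that inhibits this enzyme too. The student should first examine extract from 20–35 mg of flesh by reducing 15% SDS-PAGE, where Coomassie reveals the protein near 33 kDa. A band calls for non-denaturing gel filtration, continued past one column volume to recover lagging phenolics. Each fraction is then assayed against matched buffer. Only band-free pools, with their phenolic content measured afresh, support a polyphenol potency.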